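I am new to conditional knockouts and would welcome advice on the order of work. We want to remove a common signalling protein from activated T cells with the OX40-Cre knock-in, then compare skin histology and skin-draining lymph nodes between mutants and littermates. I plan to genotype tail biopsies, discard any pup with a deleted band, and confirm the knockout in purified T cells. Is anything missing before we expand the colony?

You also need to find out where else the gene is lost. OX40-Cre recombines a Rosa26 reporter in normal epidermis and hair follicles, so your allele could be deleted in keratinocytes. Confirming deletion in T cells does not test that, and negative OX40 staining does not exclude it.

Breed Cre through the mothers to guard against paternal germline recombination, bearing in mind that epidermal activity persists. Stop short of discarding carriers for a deleted band alone, because tail tissue includes epidermis.

Next, sort keratinocytes, T cells and B cells from healthy carriers and Cre-negative littermates, and measure both allele forms by quantitative PCR. Deletion in B cells or noncarriers points towards the germline. Deletion restricted to keratinocytes and T cells means that intact mice confound their contributions.

In that event, begin by trying mutant marrow in irradiated Cre-negative recipients, with control marrow and the reciprocal transplant, to see whether donor or host carries the phenotype. If a reporter and your PCR show that non-T cells in skin and node are spared, proceed with intact mice.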